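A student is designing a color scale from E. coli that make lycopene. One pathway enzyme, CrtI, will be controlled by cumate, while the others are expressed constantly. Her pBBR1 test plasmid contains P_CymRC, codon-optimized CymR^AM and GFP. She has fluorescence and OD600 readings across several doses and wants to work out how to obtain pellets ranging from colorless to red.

Her repressor carries S110G and A171V, which matter because her scale must start at colorless.

Fluorescence is approximately background plus cell density times expression, so expression is E = (F − F_blank)/(OD600 − OD600_blank). Write its dose dependence as E(c) = B + (M − B)h(c), where B is basal output, M is maximum output and h rises from zero to one.

At zero cumate, E equals B, so no dosing scheme removes leak. Intermediate shades require doses where h is still rising. On pBBR1, the evolved substitutions raise B and narrow that interval, although the mechanism is unsettled.

She should therefore restore Ser110 and Ala171, keeping P_CymRC and the codon-optimized gene. This should give a lower B than either the evolved or canonical circuit. She can verify that on matched backbones, using solvent alone and about 3 to 200 µM cumate, extended until M is reached.

Finally, each enzyme turns over repeatedly, so a small B can still yield pigment. She should blot for CrtI, compare uninduced lycopene with a CrtI-free control, and test single-copy integration if color persists.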